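A quick reader, seeing that the gene regulator YAP loses a response when mutated to stop it binding TEAD, concludes that the response needs TEAD. But the mutation also loosens its association with another partner, SRF. In mammary cells, removing TEAD itself can strengthen the very responses that the mutant loses.

Likewise, replacing all the aromatic residues in the disordered segments of TDP43 prevents droplet formation and impairs RNA splicing. Two of those residues support splicing separately, however, and changing only the phenylalanines prevents droplets with little harm to splicing. In both cases, one alteration removes two functions, and the intended one takes all the credit.

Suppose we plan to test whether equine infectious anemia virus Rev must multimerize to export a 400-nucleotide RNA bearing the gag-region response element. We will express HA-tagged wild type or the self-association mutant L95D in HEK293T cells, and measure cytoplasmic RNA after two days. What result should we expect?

L95D corresponds to the YAP mutation, and self-association to TEAD binding. The analogy suggests looking for a second loss but cannot identify it. For L95D, it is known to be nuclear localization. Expect almost no export, which would wrongly suggest that this small RNA needs efficient multimerization.

Avoid unmodified L95D, because it fails even on tolerant transcripts. As with TDP43, a gentler change is available: E109K localizes normally and should be fully active here, although it retains some self-association. For a stricter test, fuse an SV40 nuclear localization signal to the C-terminus of L95D, and expect activity to return, though incompletely. Include a version of the reporter lengthened to about 1,200 nucleotides, where E109K is impaired, and draw a separate conclusion for each length.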